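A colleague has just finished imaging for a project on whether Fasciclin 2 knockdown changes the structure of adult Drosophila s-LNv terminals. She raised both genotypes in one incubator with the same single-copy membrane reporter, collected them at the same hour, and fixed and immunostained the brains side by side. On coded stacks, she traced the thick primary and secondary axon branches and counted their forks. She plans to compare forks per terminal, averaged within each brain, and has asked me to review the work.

Her preparation suits her measurement, and she can proceed with the comparison. The thing to establish with fixed s-LNv material is which structures went into the count. Boutons on these axons carry many delicate filopodia in life, and fixation can leave a convincing arbor with those processes missing. Had she been counting them, she would have needed to image newly dissected brains in saline without fixative. She traced only thick primary and secondary branches, however, and fixed brains serve well for that level of complexity. Losing filopodia removes none of her forks.

The rest of the design is also sound. A shared collection hour controls for daily changes in the arbor. The common incubator and reporter dose matter because temperature and membrane labels may have their own effects on remodelling. Coding the stacks guards against biased tracing, and averaging within brains gives the correct unit of replication.

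She should plot the value for each brain, estimate the genotype difference with a confidence interval, and report it as a measure of major branching. No further imaging is needed for that claim.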